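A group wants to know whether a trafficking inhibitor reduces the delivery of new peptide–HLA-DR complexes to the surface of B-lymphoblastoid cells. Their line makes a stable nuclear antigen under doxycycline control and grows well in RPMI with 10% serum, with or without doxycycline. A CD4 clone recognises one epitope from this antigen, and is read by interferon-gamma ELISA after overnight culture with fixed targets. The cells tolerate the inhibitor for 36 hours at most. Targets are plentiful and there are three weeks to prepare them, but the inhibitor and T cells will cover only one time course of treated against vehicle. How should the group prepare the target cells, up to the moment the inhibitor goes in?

The T cells will report whatever peptide–HLA-DR is on the fixed targets, regardless of when it arrived. To see an effect on delivery, I need a low starting display and a brisk supply of new complexes within 36 hours.

Adding doxycycline together with the inhibitor would give a clean start. But a stable nuclear protein probably reaches class II compartments slowly, through autophagy or release and uptake, so presentation should follow the accumulated pool and could lag induction by days. The vehicle curve might barely rise before the experiment ends. The drug could also affect induction itself.

A day of prior induction might still leave the cells in that lag. A week or so should bring the pool near its plateau, with dilution by division balancing synthesis, and three weeks would add little. By then, though, the surface will carry long-lived complexes that could sustain the T cell response even if delivery stopped completely. Withdrawing doxycycline would not solve this, because the stable antigen would keep feeding presentation.

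So I want to retain the internal pool while clearing the surface. A brief acid wash could do that, although class II holds peptides more stubbornly than class I. Too mild a wash leaves background, and too harsh a wash damages the cells needed for recovery. Prolonged doxycycline worries me little given their good growth, and slight leakiness hardly matters once they are deliberately induced.

I would induce for seven to ten days, strip briefly in cold citrate buffer near pH 3, neutralise, wash, and split immediately into inhibitor and vehicle, keeping doxycycline present. Beforehand, I would tune the wash on spare cells for survival and loss of a labelled DR-binding peptide. I would also fix samples just before and after stripping to establish how much recognition was removed. I am reasonably confident in this design, with incomplete stripping the largest remaining risk.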